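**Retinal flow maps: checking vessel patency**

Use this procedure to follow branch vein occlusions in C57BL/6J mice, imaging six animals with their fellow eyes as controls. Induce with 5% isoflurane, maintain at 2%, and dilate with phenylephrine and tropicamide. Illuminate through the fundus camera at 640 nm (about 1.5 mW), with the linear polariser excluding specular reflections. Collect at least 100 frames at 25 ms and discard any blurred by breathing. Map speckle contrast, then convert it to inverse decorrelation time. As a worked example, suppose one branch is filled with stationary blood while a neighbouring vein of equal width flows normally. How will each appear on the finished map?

Speckle contrast measures how much the interference pattern blurs during an exposure. Red cells moving at millimetres per second or faster decorrelate the pattern in roughly a millisecond or less, so a 25 ms frame averages many patterns. Contrast is then low and inverse decorrelation time is high.

One concern is that a vessel might appear simply because its wall reflects light or its blood absorbs it. However, contrast is the standard deviation of intensity divided by the mean, so dimming alone leaves it unchanged. Absorption could matter if the vessel became dark enough for camera noise to dominate, but haemoglobin absorbs weakly at 640 nm, and a column of blood a few tens of micrometres thick removes only a few percent of the light at most. The polariser suppresses wall glints, and any remainder should be similar in veins of equal width. Neither effect is likely to imitate normal flow.

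A second concern is that stationary blood does not give perfectly frozen speckle. Its cells still jiggle, the eye moves slightly, and some light returns from the perfused choroid. To hide the occlusion, these contributions would have to approach the decorrelation produced by venous flow. Cell jiggling is much slower, rejecting blurred frames removes the worst movement, and the pigmented epithelium of C57BL/6J mice attenuates the choroidal signal. These sources therefore raise the baseline without erasing the difference.

On the finished map, with high values displayed as bright, the flowing vein will be a bright, continuous band. The stagnant branch will be much dimmer, fading towards the surrounding tissue or appearing as a gap in the vascular tree, although it remains visible in an ordinary fundus image. Its value will be low but not zero. On the intermediate contrast map the relationship is reversed, with the flowing vein darker.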